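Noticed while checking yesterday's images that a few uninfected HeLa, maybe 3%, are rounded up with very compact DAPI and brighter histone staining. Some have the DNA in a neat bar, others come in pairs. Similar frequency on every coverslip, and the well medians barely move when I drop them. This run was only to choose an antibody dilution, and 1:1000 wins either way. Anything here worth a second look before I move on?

Those are normal mitotic cells. The neat bars are metaphase plates, the pairs are cells in anaphase or telophase, and 3% is about right for growing HeLa. The histone signal looks brighter because the chromatin is condensed, and some marks, particularly H3 phosphorylation, also rise in mitosis.

Nothing needs a second look, so go with 1:1000. When you quantify real experiments, exclude mitotic cells with one consistent rule based on small area and high mean DAPI intensity, and keep a count in case a treatment changes their frequency.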